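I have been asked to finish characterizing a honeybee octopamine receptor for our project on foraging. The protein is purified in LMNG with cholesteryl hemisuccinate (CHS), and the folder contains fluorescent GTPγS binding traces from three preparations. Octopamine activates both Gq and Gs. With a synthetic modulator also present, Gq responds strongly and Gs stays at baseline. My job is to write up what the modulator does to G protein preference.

My first thought is that the modulator holds the receptor in a shape that Gs cannot use. But every trace comes from a micelle. Detergent, even with CHS, can remove one coupling under one ligand condition while leaving the others working. The healthy Gq signal therefore cannot vouch for the missing Gs signal, and three preparations merely repeat the same environment. Above all, I need this comparison in lipid.

First I will find a safe temperature. I will hold aliquots at a range of temperatures for 30 minutes, find where half the radioligand binding survives, and work well below that.

Next I will give each G protein four conditions: no ligand, octopamine, modulator, and both. I can start with 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS for 10 minutes at 15 °C, titrating the ligands to confirm saturation.

Then comes the deciding step. I will split one preparation and run that panel in detergent and in 12% bicelles of DMPC:CHAPSO at 2.8:1. Dunnett's test will compare each response with the ligand-free baseline from its own environment.

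Finally I will measure IP1 for Gq and cAMP for Gs in cells, including the two ligands together. If our construct is trimmed, the full-length receptor goes in too, since removing a tail can shift signaling.

If Gs returns in bicelles, I will report that its loss depends on the environment. If it stays absent in both bicelles and cells, I have support for ligand-directed selectivity. The evidence for such rescue is narrow and its mechanism unproven, so I cannot predict the answer for a bee receptor.

For now, my draft will say: "In LMNG/CHS, Gs activation was undetectable with both ligands present. This may reflect the missing bilayer and needs testing in lipid."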